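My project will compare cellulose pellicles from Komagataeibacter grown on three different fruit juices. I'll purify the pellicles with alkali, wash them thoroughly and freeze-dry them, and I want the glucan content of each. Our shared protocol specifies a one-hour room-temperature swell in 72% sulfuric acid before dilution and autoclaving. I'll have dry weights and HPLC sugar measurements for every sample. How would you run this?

I would follow the shared protocol. Some purified cellulose does need more: at least one batch of Emcocel HD90, a microcrystalline product from hardwood, leaves solid behind after an hour's swell, and its glucan is underestimated. Ball-milling combined with four hours in the strong acid recovers more of it. Your samples are purified bacterial cellulose, which hydrolyses almost completely with the ordinary hour, so that treatment would only add work.

For each juice, weigh three dry portions of roughly 5 mg. Soak each thoroughly with 50 µL of 72% sulfuric acid and leave it for an hour at room temperature, with occasional mixing. Add 1.45 mL of water with care, then autoclave at 121 °C for an hour. Centrifuge, make the routine check for a pellet, and inject the supernatant.

Glucan content is 0.90 times the glucose mass divided by the dry weight. Replicates can differ by several per cent, so a slight deficit alone doesn't indicate failure. Use the one-hour swell for all three sets.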